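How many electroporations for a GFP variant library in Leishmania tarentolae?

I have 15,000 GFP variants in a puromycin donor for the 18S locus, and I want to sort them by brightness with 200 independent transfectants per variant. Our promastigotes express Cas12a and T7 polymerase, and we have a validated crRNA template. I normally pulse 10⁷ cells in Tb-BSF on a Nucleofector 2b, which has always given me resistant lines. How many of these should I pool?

Best answer: You could need 600, so change the transfection. Cas12a cutting helps about 25-fold, but the Lonza Basic Parasite Nucleofector kit adds roughly 20-fold over Tb-BSF on identical settings. Your cuvettes can also hold ten times more cells.

Cuvettes needed = variants × coverage ÷ (cells per cuvette × efficiency). At 10⁸ cells and 1%, that makes three. Order six.

For each, wash 10⁸ cells in Tb-BSF and resuspend them in 100 µL of kit reagent. Add 10 µg of linearized donor and 10 µg of crRNA template, heat-sterilized together in 20 µL of water. Pulse once with X-001 in the kit's cuvette. Recover in 20–50 mL, and add 40 µg/mL puromycin after six hours, maintaining Cas12a selection. Always passage more than three million viable transfectants.

That 1% rests on one laboratory's L. mexicana work, and species differ, so pilot one cuvette. Plate limiting dilutions under selection before appreciable growth, calculate efficiency as −ln(fraction of empty wells) ÷ input cells per well, and revise your cuvette count.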